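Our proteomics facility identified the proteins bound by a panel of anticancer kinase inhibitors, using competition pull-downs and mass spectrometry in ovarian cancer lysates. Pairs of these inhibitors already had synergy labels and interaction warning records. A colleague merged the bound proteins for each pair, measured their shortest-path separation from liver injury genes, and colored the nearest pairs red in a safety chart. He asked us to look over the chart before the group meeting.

These lists arise because an inhibitor usually binds several proteins, some with many interaction partners. Pooling two lists gives a pair many starting points in the network, which may put it near almost any gene set. Whether that is the cause remains untested, but synergistic pairs lacking warnings tend to be nearer both cancer and toxicity genes than antagonistic pairs carrying warnings. Measuring targets by mass spectrometry does not turn distance into risk, and his red labels may mark the better pairs.

We advised him to replace distance with propagation and enrichment. He should build W, the normalized adjacency matrix, from STRING edges above 400, and give each pair's bound proteins equal shares of p₀. He then iterates p ← 0.5Wp + 0.5p₀ until it settles, removes the seeds, and sorts the remaining probabilities. The point farthest from the line between the curve's ends marks the cut. Genes above it enter positive-tailed, preranked enrichment against separate disease and toxicity sets containing 5–500 genes each.

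Next he should compare normalized enrichment scores between the ovarian groups with rank-sum tests, looking both ways. Synergistic pairs should lean toward disease genes, and adverse pairs toward liver injury and general toxicity. Heart and nerve toxicity sets can still point the wrong way, so he should examine how many disease genes they contain.

To recolor the chart, he should use training folds both to pick correctly directed sets and to tune cutoffs for balanced accuracy. A disease set contributes +1 above its cutoff and −1 below, and a toxicity set does the opposite. A positive mean of the two category averages predicts an effective pair.

He must check held-out specificity, since about half of adverse pairs may be missed. The caption should also say that these groups mix synergy with safety, so the chart cannot establish safety alone.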